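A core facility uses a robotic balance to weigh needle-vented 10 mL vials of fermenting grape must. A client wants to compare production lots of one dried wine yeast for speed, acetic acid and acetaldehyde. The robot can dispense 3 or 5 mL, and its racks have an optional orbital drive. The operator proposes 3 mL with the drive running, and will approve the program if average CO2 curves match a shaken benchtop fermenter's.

**Which settings should the operator choose?**

Choose 5 mL with the drive off, the most repeatable combination tested. Shaking spreads replicates apart, probably through aeration.

**Why is the proposed approval test inadequate?**

Curves can match while shaken 3 mL vials accumulate acetic acid and acetaldehyde far exceeding wine's levels. Shaking 5 mL instead tends to depress acetic acid.

**Will this hold at every facility?**

It may not, because findings are mixed. Run six replicates per lot and setting, compare each trait's SD divided by its mean, and check concentrations against ordinary wine.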